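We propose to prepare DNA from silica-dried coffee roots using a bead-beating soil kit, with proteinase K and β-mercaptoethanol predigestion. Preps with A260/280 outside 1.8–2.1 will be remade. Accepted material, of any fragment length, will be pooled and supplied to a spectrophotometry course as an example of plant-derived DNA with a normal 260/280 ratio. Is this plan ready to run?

Review: Shearing by the beads is the obvious concern, but the course accepts any fragment length.

I looked harder at the automatic rejection rule, since such rules lose good material when they test for a trait that it need not have. Prion assays that demand a band shift, for instance, miss real contamination that stays unshifted on steel.

Were these preps meant for mycorrhizal endpoint PCR, I would object. Coffee-root kit DNA can amplify at A260/280 near 1.1 while slightly better-scoring CTAB DNA fails, so the extraction method and a trial reaction should decide there.

Here, however, the ratio is the very thing being supplied. A prep reading 1.1 cannot demonstrate a normal ratio, however well it amplifies, so the rule excludes nothing useful. Predigestion is also the appropriate step when purity itself matters. Allow 2–3 hours for extraction, keep the cutoff and proceed.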